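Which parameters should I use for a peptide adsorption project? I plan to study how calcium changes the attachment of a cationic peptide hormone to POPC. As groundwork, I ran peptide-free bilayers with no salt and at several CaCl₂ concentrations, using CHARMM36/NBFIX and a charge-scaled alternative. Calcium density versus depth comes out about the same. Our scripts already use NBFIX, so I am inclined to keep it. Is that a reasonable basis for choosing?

Calling the models interchangeable could leave you with far too little calcium attached to the lipids, and so distort the competition your peptide faces. NBFIX adds repulsion at the distance where calcium touches oxygen. Ions can keep their water shells and still sit among the headgroups, so the depth curve may change little while direct binding drops sharply.

Make the choice from a binding isotherm, which your existing runs can supply.

1. Take the phosphate and ester carbonyl oxygens of all lipids as the binding sites.
2. Locate the first minimum of their radial distribution function with calcium in each model. It should be near 0.325 nm, and nearby cutoffs should give almost the same counts.
3. For every frame, tally the distinct ions within that distance of any site, allowing for periodic boundaries. Divide the mean by the lipids in both leaflets. This is the number that exposes the difference.
4. Multiply the ion-to-water number ratio farthest from the bilayer by 55.5 M to get the bulk concentration. The amount you added will not do, because binding depletes the solution.
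5. Plot one point per simulation, bound ions per lipid against bulk concentration, alongside experimental binding data.
6. Compute the α and β headgroup C–H order parameters, S = ⟨3cos²θ − 1⟩/2, where θ is the bond's angle to the normal. Compare their shifts from the no-salt run with NMR at the same bulk concentration.
7. Inspect individual ions for repeated attachment and release before trusting the averages.

Choose the model closer to experiment over your working range. On POPC, that will probably be charge scaling, which underbinds only slightly. Do not carry that verdict over to membranes containing phosphatidylserine. Results there vary, so add the carboxylate oxygens and test both models again, relying on counts and contact durations.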